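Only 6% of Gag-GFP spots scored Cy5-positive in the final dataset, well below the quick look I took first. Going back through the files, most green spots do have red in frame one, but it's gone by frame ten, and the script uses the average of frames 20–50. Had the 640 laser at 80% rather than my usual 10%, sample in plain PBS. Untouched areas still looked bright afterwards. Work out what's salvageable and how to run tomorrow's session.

I almost certainly bleached the Cy5 before the scoring window began. Red in frame one, loss by frame ten and bright untouched areas all fit the eightfold higher laser setting in plain PBS. The 6% is not a labelling efficiency, so I'll discard it.

The first frames should be salvageable. I'll locate spots in GFP and measure background-subtracted Cy5 in frame one, adding frames two and three only if the decay curve shows little loss. The threshold needs resetting for the noisier single frame, ideally against unlabelled particles, and shifting one channel will estimate chance overlap. I'll exclude fields already exposed during focusing or neighbouring acquisitions. The result is a provisional lower bound, since some dye may have bleached within the first exposure, and I won't compare its intensities with data taken at 10%.

For tomorrow, I'll do the following:

- I'll restore 10% power, save it as a preset and check it in the first file's metadata.
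- I'll focus using dim GFP illumination, move to a fresh field and record Cy5 before GFP.
- I'll run one 50-frame test and set the script to average only the early frames with less than about 10% signal loss.
- I'll include Gag-GFP particles without Cy5 to set the threshold, and multicolour beads to check registration.
- I'll score the first field before collecting ten or so well-separated fields, aiming for at least several hundred spots.

If Cy5 still fades quickly at 10%, I'll use fresh glucose oxidase, catalase and glucose with 1–2 mM Trolox in a sealed chamber, buffered with 50 mM Tris at pH 8 because acidification dims GFP. I'll leave out thiols, which make Cy5 blink. If the signal is stable but the positive fraction stays low, I'll check registration and threshold before questioning the labelling. Untouched areas of today's slide are worth imaging first, provided I keep it wet, dark and at 4 °C overnight.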